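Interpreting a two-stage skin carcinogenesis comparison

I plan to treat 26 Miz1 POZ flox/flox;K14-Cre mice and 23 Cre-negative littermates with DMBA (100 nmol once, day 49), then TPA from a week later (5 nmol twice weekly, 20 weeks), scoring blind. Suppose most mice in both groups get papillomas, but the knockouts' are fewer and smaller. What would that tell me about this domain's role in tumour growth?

DMBA initiates tumours by mutating keratinocytes, typically at Hras, and repeated TPA drives those clones to expand into papillomas. Tumour number therefore reflects how many clones arise, survive and become visible, while size mainly reflects their outgrowth. K14-Cre acts in the basal epidermis and hair follicles from embryonic life, so the POZ domain should be gone from the great majority of target cells well before day 49.

Could the knockouts' papillomas come from rare cells that escaped recombination? Such cells would retain intact Miz1 and should grow much like control cells, pulling the sizes of the two groups together. Even if some tumours were escapers, their reduced number would still mean that cells lacking the domain form papillomas poorly. Escape could make you underestimate the effect, but it would not create the deficit or reverse your reading.

The result would tell you that the Miz1 POZ domain in keratinocytes is needed for efficient papilloma formation and growth. The smaller size points to a role in outgrowth during promotion, while the lower number could reflect either fewer surviving initiated cells or clones that stay too small to score. Similar incidence fits this, because a mouse counts as positive with just one tumour. Report papillomas per mouse and their size over the 20 weeks, using the mouse as the unit of analysis.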